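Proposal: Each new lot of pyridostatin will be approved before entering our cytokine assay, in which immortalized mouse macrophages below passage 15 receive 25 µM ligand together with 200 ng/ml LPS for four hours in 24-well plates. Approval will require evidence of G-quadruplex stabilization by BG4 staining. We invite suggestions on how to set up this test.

Review: The test will count short-lived structures at one moment, and the assay it serves includes a second agent that changes the cell's activity. Such a count depends on how fast the structures form as well as how long they last, so a second agent can hide a stabilizer's work.

Here that agent is LPS. Given with or before pyridostatin, it can erase the rise in BG4 signal, although co-treatment still suppresses cytokines. Possibly transcription shuts down, removing the single-stranded DNA from which quadruplexes fold. A test modelled on your assay could therefore reject good lots.

Please specify pyridostatin against vehicle in unstimulated macrophages, keeping the same line, 25 µM and four hours. Measure BG4 intensity per nucleus, and divide the treated mean by the vehicle mean in each of three independent experiments. Approve a lot when that ratio is consistently above one.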